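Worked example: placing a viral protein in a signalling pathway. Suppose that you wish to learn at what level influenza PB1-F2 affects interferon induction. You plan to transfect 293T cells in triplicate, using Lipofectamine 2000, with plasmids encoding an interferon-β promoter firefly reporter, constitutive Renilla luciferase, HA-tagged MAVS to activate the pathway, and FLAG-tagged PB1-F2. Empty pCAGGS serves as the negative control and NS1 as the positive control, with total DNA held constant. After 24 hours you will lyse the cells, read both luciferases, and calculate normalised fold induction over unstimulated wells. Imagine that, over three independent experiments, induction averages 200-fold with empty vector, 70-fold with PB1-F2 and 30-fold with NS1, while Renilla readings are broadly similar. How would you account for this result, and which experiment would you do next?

Firefly light reports interferon-β promoter activity, but it also depends on the strength of the stimulus and the cells' ability to make luciferase. PB1-F2 lowers induction to 35% of the control, and NS1 lowers it to 15%. The question is whether the same numbers could arise without any inhibition of signalling.

One possibility is that co-expressing PB1-F2 reduces production of HA-MAVS, since empty vector matches the DNA load but not the burden of making another protein. If the response is proportional, MAVS would have to fall by about two thirds, and by more if it is near saturation. General competition or poorer transfection on that scale should also lower Renilla, which is likewise made from a transfected plasmid and has stayed similar. A selective loss of MAVS is not excluded, especially if the promoters differ, but nothing here points to it, and a small protein expressed at an ordinary dose is unlikely to cause it through competition alone.

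PB1-F2 can also damage mitochondria and kill cells. Losing two thirds of the transfected cells would again be evident in Renilla, and a rise in Renilla cannot be creating the lower ratio. Mitochondrial changes that impair MAVS in living cells would be a mechanism of inhibition.

The best account is that PB1-F2 inhibits interferon-β induction by about 65%, acting at MAVS or downstream of it. An effect confined to RIG-I would be largely bypassed by this stimulus. The next experiment is to repeat the assay with TBK1, IKKε and constitutively active IRF3-5D alongside MAVS, using non-saturating doses and blotting the lysates for each activator and FLAG. Inhibition of MAVS alone, with HA-MAVS levels unchanged, would place the action at MAVS or its recruitment of the kinases. Inhibition of the kinases but not IRF3-5D would place it at IRF3 activation, while inhibition of all four would indicate a later step.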